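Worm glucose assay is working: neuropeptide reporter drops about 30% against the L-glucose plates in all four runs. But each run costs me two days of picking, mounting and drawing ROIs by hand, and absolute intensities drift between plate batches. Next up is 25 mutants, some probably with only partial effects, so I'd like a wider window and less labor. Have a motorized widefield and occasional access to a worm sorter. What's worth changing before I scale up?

I'd first check your baseline, since L-glucose can itself lower some glucose-responsive reporters and may be narrowing your window. Run water alongside equimolar sorbitol, L-glucose and D-glucose. If L-glucose reads below sorbitol, screen against sorbitol as your osmotic control. If it matches sorbitol and water, your control is fine.

Then move to multiwell imaging with automated analysis, since lower noise will help reveal partial effects while saving most of the labor.

1. Replace picking with bleach synchronization. Match by stage at imaging, as some mutants will grow slowly.
2. Wash worms into glass-bottom 96-well plates with about 5 mM levamisole and tile at 10x, aiming for 50 to 100 per condition. Keep time off food short and constant.
3. Segment in Fiji or CellProfiler after flat-field and background correction, validating against your hand-drawn ROIs.
4. Run wild type, D-glucose and your chosen control in every batch, standardizing plate age and lawn. Analyze log intensities and test the genotype by sugar interaction, with batch as a block and plates as replicates.
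5. Pilot three doses and two exposure times to widen the window, staying just below saturation. If the reporter is transcriptional, stable GFP may be masking a larger drop, so longer exposure could help.
6. Consider a glucose-insensitive red reference in the same cells before starting crosses. It gives you unbiased masks and a per-worm ratio.

Screen in three independent runs, then retest candidates with more, since a halved response is currently only 15 percentage points. The sorter is faster if your signal clearly exceeds gut autofluorescence, but with occasional access I'd save it for confirming hits.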